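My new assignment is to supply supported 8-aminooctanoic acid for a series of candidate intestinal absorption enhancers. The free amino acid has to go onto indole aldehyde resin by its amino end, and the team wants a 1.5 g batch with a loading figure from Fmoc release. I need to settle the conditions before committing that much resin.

Most people would reach for trimethyl orthoformate, especially once poor solubility had pushed them into acetic acid/methanol. Yet at 150 mg of resin, molecular sieves load such amino acids about threefold better in that solvent. My batch is ten times the established scale, so I'll compare the two agents on duplicate portions at my intended working size, changing nothing else.

Per 150 mg, I need 5 mL of anhydrous methanol, 2.43 mmol of amino acid dissolved in 7.5 mL of glacial acetic acid, and either 5 g of 3 Å sieves or orthoformate. I'll shake horizontally (37 °C, 18 hours), decant from the sieves, and recover stray resin with the supernatant. Reduction takes 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol (stirred, room temperature, 18 hours). Hydrogen and the HCN risk mean vented vessels, a hood and cyanide waste.

Then I'll wash out dust, Fmoc-protect, wash, dry and measure release per gram against unloaded resin. If both load badly, I'll check solubility, resin and reductant. If orthoformate is adequate and comparable or better, it stays. If sieves lead by well over the duplicate spread, I'll use sieves.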